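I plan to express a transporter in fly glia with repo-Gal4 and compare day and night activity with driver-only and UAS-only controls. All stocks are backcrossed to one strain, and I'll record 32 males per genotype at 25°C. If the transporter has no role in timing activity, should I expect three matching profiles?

Best answer: Background differences would be most people's objection, but your backcrossing addresses them.

Still, only one group bears the cost of the intervention, and such costs can register even when the intended action is missing. In prime editing, merely bringing the DNA-nicking enzyme to a reporter gene can lower its protein without any edit, by an unknown mechanism. Producing extra protein in glia could likewise alter behaviour without any transport, and you would infer a role that doesn't exist.

So don't count on a match. With the clock-cell driver tim-Gal4, unrelated proteins can shift day/night activity while sparing period and rhythm strength, and parental controls miss it. Whether repo-Gal4 does this, and in which direction, needs measuring. Add crosses to UAS-lacZ and UAS-luciferase, plus their UAS-only controls, and record all seven genotypes together. Calculate (day − night)/(day + night) per fly, and credit the transporter only if it differs from both reporters and its parental controls.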